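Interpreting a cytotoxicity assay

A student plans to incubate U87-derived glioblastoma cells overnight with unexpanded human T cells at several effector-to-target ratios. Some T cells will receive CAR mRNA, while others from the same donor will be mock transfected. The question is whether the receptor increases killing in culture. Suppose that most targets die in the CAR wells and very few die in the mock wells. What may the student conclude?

The extra killing can be attributed to the CAR. Unexpanded mock cells do obscure CAR benefit when injected locally into NSG mice after near-total resection of subcutaneous U87-derived tumors, where they clear most or all remnants within about a month. That setting calls for expanded cells and early imaging.

The student's question, however, is confined to standard coculture, in which mock cells barely kill and so provide a sound baseline. Calculate killing relative to target-only wells, compare the preparations at each ratio, and present the difference as CAR-dependent killing in vitro.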